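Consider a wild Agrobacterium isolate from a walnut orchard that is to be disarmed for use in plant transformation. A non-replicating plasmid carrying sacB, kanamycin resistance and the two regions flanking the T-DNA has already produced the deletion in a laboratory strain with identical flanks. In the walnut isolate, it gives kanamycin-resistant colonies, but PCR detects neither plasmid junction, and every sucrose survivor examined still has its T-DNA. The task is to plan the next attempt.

Most people would first screen more colonies or strengthen the counterselection. Both measures presuppose a first crossover, and none is evident here. Plate untransformed cells, since native resistance may explain the colonies.

Then switch to a donor that replicates, which should give recombination many generations to occur. Use a pVS1 backbone without T-DNA borders, carrying sacB, a resistance gene and eforRed. Between 1 kb arms lying beyond the outermost borders, place spectinomycin resistance and sfGFP, together flanked by directly repeated FRT sites. The colors matter because resistance no longer indicates integration.

Electroporate and select on spectinomycin. Grow about eight colonies separately overnight in antibiotic-free broth to allow plasmid loss, then plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, because red ones retain the backbone. Confirm replacement with primers outside both arms, excise the cassette with an unstable Flp plasmid, and cure that plasmid. Finally, sequence the genome and check for loss of galls and retained DNA delivery.

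One FRT scar remains. Evidence for this design is limited, so gauge your yield with pilot plates.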